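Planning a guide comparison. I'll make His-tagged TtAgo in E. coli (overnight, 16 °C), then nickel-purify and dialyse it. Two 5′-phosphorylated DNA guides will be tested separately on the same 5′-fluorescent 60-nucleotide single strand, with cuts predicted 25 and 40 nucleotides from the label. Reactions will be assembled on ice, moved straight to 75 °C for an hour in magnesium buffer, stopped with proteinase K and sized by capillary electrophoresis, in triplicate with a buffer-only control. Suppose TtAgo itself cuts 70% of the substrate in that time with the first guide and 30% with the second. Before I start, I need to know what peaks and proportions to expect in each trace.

Only molecules retaining the 5′ label are visible, so each cut replaces one fluorescent 60-mer with one shorter fluorescent fragment. The unlabelled 35- and 20-nucleotide partners will not appear.

The buffer-only control lacks everything in the protein preparation, so it cannot expose E. coli nucleases carried through the nickel column. To distort the proportions, these would have to consume an appreciable share of the substrate. They have little opportunity, because they are slow on ice, warming takes roughly a minute or less, and ordinary E. coli nucleases are rapidly inactivated at 75 °C. They would also tend to give ladders or very short labelled fragments, rather than one product that moves with the guide. An enzyme-without-guide reaction would confirm this cheaply, but substantial interference is unlikely.

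Comparing peak areas also assumes that the fragments are detected equally. Each has the same dye and terminal sequence, and short DNAs have similar mobility during injection, so any bias should be small beside 70% versus 30%. The dye can shift apparent sizes by a few nucleotides relative to the ladder.

The first guide should therefore give a peak near 25 nucleotides holding about 70% of the labelled area, with 30% remaining at 60. The second should give a peak near 40 nucleotides holding about 30%, with 70% remaining at 60. The buffer-only trace should show essentially all its signal at 60. The fraction cleaved is the product area divided by the sum of product and intact areas within each trace.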